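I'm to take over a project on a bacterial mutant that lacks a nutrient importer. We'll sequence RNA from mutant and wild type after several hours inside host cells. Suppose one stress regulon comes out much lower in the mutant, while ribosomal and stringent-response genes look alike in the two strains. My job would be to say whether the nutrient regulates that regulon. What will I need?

I need to know whether this mutant can still switch anything on in there. An uptake mutant can become broadly unable to induce genes in a host while those ribosomal and stringent-response transcripts look normal.

I'll give both strains an unrelated inducible reporter, confirm it in culture, and induce inside host cells, early and at the sequencing time. If wild type fails or the mutant never responds, I'll troubleshoot. If only the mutant loses its early response, I'll call the defect general. If both respond late, I'll pursue the regulatory link.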